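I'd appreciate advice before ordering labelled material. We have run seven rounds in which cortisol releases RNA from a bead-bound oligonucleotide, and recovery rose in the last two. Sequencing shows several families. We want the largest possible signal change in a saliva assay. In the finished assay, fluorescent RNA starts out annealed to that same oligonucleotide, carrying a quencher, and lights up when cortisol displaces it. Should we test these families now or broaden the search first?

Your present pool is the right one to test. Broadening to column selection matters when seeking the strongest riboswitch in cells, where an RNA that buries its docking site might work superbly yet be lost during capture. Your sensor must anneal to that very oligonucleotide to function, so such an RNA would simply stay unquenched.

Stop selecting and order representatives of each family. Anneal them to the quencher strand, titrate cortisol, and rank them by fluorescence relative to the blank. Then check the best against related steroids and in saliva.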